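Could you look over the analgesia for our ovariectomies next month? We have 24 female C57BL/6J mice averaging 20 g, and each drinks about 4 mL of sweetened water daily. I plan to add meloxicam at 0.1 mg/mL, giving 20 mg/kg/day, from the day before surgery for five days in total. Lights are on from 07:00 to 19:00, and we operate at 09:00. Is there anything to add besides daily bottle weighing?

First compare the drug's half-life with the hours when your mice drink little. The fraction left without intake is 0.5^(hours ÷ half-life), and meloxicam's mouse half-life is about 2.3 hours. If drinking stops at 07:00, about 16% remains at 13:00 and 3% at 19:00. Levels will probably be below the estimated therapeutic range on the afternoon of surgery, however good the bottle weights look. Starting early and sweetening cannot bridge that gap, although its effect on pain remains unproven.

Next, drop this regimen. Five days at your dose can cause gut inflammation, marked weight loss and occasionally peritonitis, and females are particularly vulnerable.

Ask your veterinarian about carprofen in the water, with separate cover for surgery and early recovery, and confirm that it relieves ovariectomy pain. Daily meloxicam injections would still leave gaps, because 5 mg/kg subcutaneously maintains estimated therapeutic levels for only about six hours.

If the replacement is untested, collect plasma at 07:00 and 19:00, early and late in treatment, and examine the stomach and small intestine histologically.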